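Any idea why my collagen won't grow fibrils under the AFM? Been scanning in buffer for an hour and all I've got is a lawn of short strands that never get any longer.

My best bet, assuming type I collagen on mica, is that it's stuck too tightly to move and assemble. To check, keep some neutralised collagen at about 0.3 mg/mL in a tube at 30 to 37 °C for an hour or two. Cloudiness or a gel points to the first two causes below, while a clear liquid suggests the last two.

- The surface may grip too hard, especially in low salt. Try fresh mica with 50 mM glycine and 200 mM KCl at pH 9.2, a standard buffer for growing aligned, banded layers. Potassium helps keep the molecules mobile.
- There may be too little free collagen, particularly if you rinsed. Start around 10 to 50 µg/mL and leave it on for an hour before scanning, which also stops the tip disturbing early growth.
- The sample may be too acidic or cold. Check the pH after adding the acidic stock, and aim for pH 7.4 and about 30 °C for ordinary fibrils.
- The stock may be denatured or degraded, especially if strands are well below 300 nm. Try a fresh acid-extracted batch, which nucleates faster than pepsin-treated collagen.

If you only need finished fibrils, grow them overnight in PBS in a tube, then deposit them.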